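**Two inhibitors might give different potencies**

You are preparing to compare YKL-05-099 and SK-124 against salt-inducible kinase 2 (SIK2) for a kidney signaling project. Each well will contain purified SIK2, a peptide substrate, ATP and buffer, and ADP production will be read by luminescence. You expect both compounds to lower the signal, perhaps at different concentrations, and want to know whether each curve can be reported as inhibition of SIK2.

A hasty report might discount the YKL-05-099 curve as a hormonal side effect, and so throw away a valid measurement. That concern belongs to dosed mice, where the compound raises parathyroid hormone (PTH) and kidney responses can reflect the hormone as well as the target. Labs differ in what they find there, so animal work needs its own PTH time course against vehicle.

Your wells contain purified enzyme. No gland, receptor or hormone stands between compound and readout, so the standard procedure applies.

1. Choose an enzyme concentration and reaction time that keep product formation linear, because substrate depletion distorts apparent potency.
2. Fix ATP at one concentration for both compounds, usually near its Km, and record it. The IC50 of an ATP-competitive inhibitor depends on that choice.
3. Prepare about ten threefold dilutions of each compound in replicate, with the same final DMSO concentration in every well.
4. Include enzyme with DMSO alone to define full activity, and wells without enzyme to define background.
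5. Preincubate both compounds with enzyme for the same period, start the reactions with ATP, and stop them within the linear range.
6. Test each compound in an enzyme-free ADP and ATP mixture, as usual, to catch interference with the detection reagents.
7. Calculate percent activity as 100 × (sample − background) / (DMSO control − background).
8. Fit a four-parameter logistic curve against log concentration. Extend the dilution range if a plateau is missing, and use less enzyme if the IC50 approaches the enzyme concentration.
9. Repeat with fresh dilutions on another day, so that a pipetting error is not mistaken for a potency difference.

With these ordinary controls in order, report both curves as direct SIK2 inhibition, and treat a reproducible gap as a difference in potency under your assay conditions.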